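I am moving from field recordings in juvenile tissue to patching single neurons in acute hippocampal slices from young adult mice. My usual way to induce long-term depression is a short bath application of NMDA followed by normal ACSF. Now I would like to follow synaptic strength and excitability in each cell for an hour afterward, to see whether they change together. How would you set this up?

What stands out is that you now depend on individual, older neurons recovering. Plain washout can serve for juvenile field recordings, but here it can leave some cells depolarized for good. The likely reason is that residual NMDA sustains depolarization, which keeps magnesium from blocking the channels.

Terminate the stimulus with an antagonist. Prepare three primed lines, all based on ACSF with 1.3 mM magnesium and 1 mm-scale antioxidant supplementation, specifically 1 mM sodium ascorbate. Record your baseline, deliver 20 µM NMDA for 3 minutes, change directly to 100 µM APV for 5 minutes, and finish in ACSF. Equalize the tubing delays, since late APV prolongs excitation and early APV can prevent depression.

Expect several minutes of firing, then repolarization, with synaptic currents roughly a third smaller at one hour. Spike threshold can creep upward with recording time alone, so judge excitability against equally long APV-only recordings.

The recipe is workable rather than optimized, and how often washout fails is unmeasured. Tally cells that never repolarize in each pilot group, because analyzing only survivors could mislead you.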